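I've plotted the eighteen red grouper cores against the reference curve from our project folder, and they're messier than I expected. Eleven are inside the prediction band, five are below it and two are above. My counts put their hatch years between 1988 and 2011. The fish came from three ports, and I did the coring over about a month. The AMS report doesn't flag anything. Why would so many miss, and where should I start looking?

My best bet is that some cores included later growth. Your hatch years are on the declining limb, so younger material pulls Δ14C down, which could explain the five low points. Only about one should miss a 95% band, though confirm yours isn't really the narrower confidence band.

Start by plotting residuals against core mass, coring date and port. Heavy or early cores running low suggest milling, so recore a few sister otoliths more tightly. Grouping by port suggests different nursery waters and calls for a better matched reference.

If neither shows up, have all eighteen reread blind. Overcounting puts fish below the curve and undercounting puts them above, which could explain your high pair. Should the counts hold, test the curve itself with a few local young-of-year otoliths or edges of archived adult otoliths from those years. A curve that runs high puts correctly aged fish below it, though that alone wouldn't explain misses on both sides.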